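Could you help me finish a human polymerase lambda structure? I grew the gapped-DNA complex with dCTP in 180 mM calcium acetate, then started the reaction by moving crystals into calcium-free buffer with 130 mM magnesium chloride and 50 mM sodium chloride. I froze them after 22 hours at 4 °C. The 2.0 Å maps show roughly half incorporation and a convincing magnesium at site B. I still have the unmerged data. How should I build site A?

Most people would try magnesium, then switch to sodium if the bonds looked long. However, calcium from your growth drop could still fill about three-quarters of site A. Site B can exchange without A following. Product is no proof either, because it accumulated over 22 hours, whereas the metal density records the moment of freezing.

1. Build alternatives of 0.7 calcium and 0.3 magnesium. This ratio has support from only one crystal form, so also check that other starting values converge.
2. Refine both occupancies, capping their total at one and holding B-factors close to those of the ligands. Let site B and the product fraction refine separately.
3. Cross-check by refining calcium alone to occupancy p. For a full site, the calcium fraction is about (18p − 10)/8, so 0.56 can mean none.
4. Loosen the distance restraints. Magnesium gives about 2.1 Å, both calcium and sodium give 2.3-2.5 Å, and mixtures fall between.
5. Make an anomalous map from your unmerged data. A peak supports calcium, but its absence counts only if sulfur or phosphorus shows up.

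Report the resulting occupancies as approximate.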